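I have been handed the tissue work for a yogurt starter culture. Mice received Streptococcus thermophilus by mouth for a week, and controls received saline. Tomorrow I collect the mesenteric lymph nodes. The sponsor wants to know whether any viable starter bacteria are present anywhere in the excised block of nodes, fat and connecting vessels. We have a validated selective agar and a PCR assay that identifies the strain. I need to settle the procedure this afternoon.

My first thought is to homogenize and plate. Is there any reason that would mislead me?

It would if I meant to claim entry into lymphoid tissue. Bacteria arriving in lymph can lodge at the capsule or in attached vessels, and after grinding they form colonies just like bacteria from the interior. A claim of entry therefore needs counts by compartment across whole stained sections, as well as culture.

Here, though, the endpoint covers the entire excised block. A live cell in a connecting vessel counts just as much as one in a T-cell zone. There is no location to misassign, so culture answers the question and I need no extra mice for imaging.

I will remove each block with sterile instruments without nicking the gut, homogenize it in a known volume, and plate neat and diluted samples alongside the saline controls. After confirming colonies by PCR, I will report colony-forming units per block of nodes and attached tissue, together with the detection limit.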